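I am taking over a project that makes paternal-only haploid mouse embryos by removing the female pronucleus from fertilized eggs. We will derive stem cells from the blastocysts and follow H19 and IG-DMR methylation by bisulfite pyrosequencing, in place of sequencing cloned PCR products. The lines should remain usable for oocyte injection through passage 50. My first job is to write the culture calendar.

I should schedule serum withdrawal for passage one or two and leave everything protective in place: feeders, 3 µM CHIR99021, 1.5 µM CGP77675 and 1,000 U/mL LIF from the day of plating. That means 15% serum first, then serum-free N2B27 indefinitely.

One medium would be simpler, but continued serum would let these imprints fade, and a serum-free start would leave me nothing to passage. Removing a pronucleus still gives a sperm-derived genome, and pyrosequencing reads the same marks. With so few lines behind this schedule, I will measure both regions every ten passages.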